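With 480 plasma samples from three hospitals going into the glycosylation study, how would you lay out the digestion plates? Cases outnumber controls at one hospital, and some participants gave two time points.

I'd use six 96-well plates, each holding 80 study samples and 16 controls, and make every plate a miniature of the whole study. Stratify by hospital and case status, then randomly deal participants from each group evenly across the plates. The hospital with extra cases should contribute that same excess to every plate.

Keep both time points from a participant on the same plate, so plate effects largely cancel within the pair. Allocate those pairs first, spreading them evenly, and fill up with the single samples. Then randomize well positions and check that age, sex and storage time are reasonably balanced, and that cases haven't clustered along the edges.

For the 16 control wells, I'd use eight aliquots of pooled study plasma, three of a commercial reference plasma, three duplicates of samples from other plates and two blanks. Digest each separately and scatter them across edge and interior wells. Put the blanks in different positions on each plate, so a swapped or rotated plate gives itself away. Prepare enough single-use pool aliquots for eight plates to cover repeats.

Use one lot of trypsin and other reagents, with the same incubation time and a good seal or heated lid. Rehearse with pooled plasma first, aiming for CVs below about 15% on the major glycoforms. At the instrument, randomize injection order within plates and inject one bulk digest every ten samples or so, which separates instrument drift from digestion variation.

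If samples arrive in waves, wait until you have them all if you can. Otherwise, balance cases and controls within each wave and carry the same pool throughout. If your pilot shows edge effects, use only the inner 60 wells and go to ten plates.

Layout can't remove the link between hospital and case status, so include hospital and plate in the model, with participant as a random effect, and check that the case effect holds within each hospital.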